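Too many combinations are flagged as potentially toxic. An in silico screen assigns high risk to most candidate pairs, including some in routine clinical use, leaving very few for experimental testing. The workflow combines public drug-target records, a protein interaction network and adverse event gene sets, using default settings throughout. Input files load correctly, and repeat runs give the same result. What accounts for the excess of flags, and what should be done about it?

The likeliest cause is hub bias: drug targets and adverse event genes are well studied and highly connected, so nearly everything looks close. Rescore against about 1,000 degree-matched random sets.

Next come overly broad inputs. Keep measured targets below roughly 1 µM, high-confidence interactions and specific, serious adverse events. Finally, flagging a pair for any one of hundreds of events almost guarantees a hit, so correct for multiple testing.

To distinguish these, plot risk against target degree and target count, and tally which events trigger flags. Then calibrate the cutoff on known tolerated and harmful combinations, remembering that routine regimens can be truly toxic. Check direction too: by raw shortest paths, synergistic anticancer pairs without interaction warnings can lie closer to toxicity genes than antagonistic pairs with warnings. If your controls look reversed, try network propagation followed by enrichment, though cardiotoxicity and neurotoxicity may stay reversed. If the groups still overlap or rank backward, stop excluding pairs by score and use overlapping label toxicities instead.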